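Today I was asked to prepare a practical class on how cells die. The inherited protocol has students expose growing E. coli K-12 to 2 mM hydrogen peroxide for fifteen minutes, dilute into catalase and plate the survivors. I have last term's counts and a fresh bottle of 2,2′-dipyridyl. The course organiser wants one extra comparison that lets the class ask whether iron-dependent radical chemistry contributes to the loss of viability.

The standard move is to add dipyridyl and look for rescue, which can mislead if the chelator fails to suppress radicals. With a membrane-active compound, it can even increase radical signal, DNA damage and killing despite being harmless alone. Support for that is limited and findings are mixed, so for such a compound I would check the probe signal in co-treated cells and compare killing anaerobically.

Here, though, the stress is low-millimolar peroxide. At this dose it kills mainly by reacting with intracellular ferrous iron and damaging DNA, and dipyridyl is well established to block that reaction. There is no membrane-active compound in the tube, so the ordinary comparison suits this class.

I will use water and peroxide, each with and without a short dipyridyl pretreatment, across three independent cultures. Students will calculate log10(count without peroxide / count with peroxide) separately for each chelator condition. A smaller log reduction with dipyridyl will support a contribution from iron-dependent radical chemistry. I just need one rehearsal to settle the chelator dose and plating dilutions.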